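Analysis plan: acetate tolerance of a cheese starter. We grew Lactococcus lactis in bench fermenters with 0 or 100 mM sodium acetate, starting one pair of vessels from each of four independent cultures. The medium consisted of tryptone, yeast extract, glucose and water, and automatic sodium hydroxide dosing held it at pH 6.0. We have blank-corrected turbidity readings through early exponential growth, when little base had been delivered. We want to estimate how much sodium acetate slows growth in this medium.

Compare the paired vessels directly. Fit log turbidity against time, divide each acetate slope by its control slope, and report the mean of the four ratios with a 95% confidence interval.

Had concentrated buffer held the pH, we would need to repeat the comparison without it and at several strengths, because a buffer tolerated alone can magnify an acid's inhibition. These vessels were controlled by titration and contained no added buffer, so that concern does not apply. The ordinary paired analysis estimates the effect of sodium acetate in this medium at pH 6.0.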